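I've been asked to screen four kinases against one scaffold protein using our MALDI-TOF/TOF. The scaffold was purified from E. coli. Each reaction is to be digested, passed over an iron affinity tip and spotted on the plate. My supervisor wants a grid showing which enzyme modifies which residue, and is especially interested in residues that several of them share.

A shared residue might owe nothing to any of these enzymes. Bacterially made protein can give phosphopeptides by itself, and their patchy appearance could also mimic specificity. Findings differ among labs, so I'll check our scaffold. I need at least three independent scaffold-plus-ATP incubations alongside triplicates for each kinase, all digested, enriched and measured alike. Respotting one control won't substitute for that. I'll normalise peaks to a standard spiked before digestion, and tick a box only when the signal reproducibly exceeds the kinase-free level by more than the replicate scatter.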